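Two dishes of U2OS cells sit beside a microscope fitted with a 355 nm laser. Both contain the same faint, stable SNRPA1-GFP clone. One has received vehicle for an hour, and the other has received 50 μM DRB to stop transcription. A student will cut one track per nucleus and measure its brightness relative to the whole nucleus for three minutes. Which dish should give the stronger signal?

Only unoccupied molecules can reach a track within minutes. With total concentration C and free fraction f, unsaturated sites of abundance S and affinity K bind roughly SKfC. Dividing by C gives enrichment proportional to SKf.

Splicing keeps f small, so predict a nearly flat vehicle trace. DRB can release protein and raise f, so predict a stripe there. Counting only lost RNA sites misses this term.

Release is inferred from limited evidence. Check that splicing inhibition and higher expression also reveal stripes, and that DRB speeds photobleaching recovery in undamaged nuclei.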